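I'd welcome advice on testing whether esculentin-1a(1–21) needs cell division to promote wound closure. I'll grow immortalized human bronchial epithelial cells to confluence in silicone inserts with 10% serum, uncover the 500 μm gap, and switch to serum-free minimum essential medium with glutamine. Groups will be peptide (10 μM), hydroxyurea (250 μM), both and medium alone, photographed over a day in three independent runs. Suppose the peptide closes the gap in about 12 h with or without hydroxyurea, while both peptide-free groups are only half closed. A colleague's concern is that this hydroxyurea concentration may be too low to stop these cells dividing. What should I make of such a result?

I'll start with what the cells have to accomplish. Closing 500 μm in 12 h means that each edge advances about 21 μm/h, against roughly 10 μm/h if the controls are half closed at that time. The peptide therefore adds about 125 μm per edge, or several cell widths, in half a day.

The colleague's concern is reasonable in itself, because 250 μM hydroxyurea may only slow DNA synthesis, and firm arrest often takes 1–2 mM. Cells already in G2 can also divide regardless. But how much division would have to escape to explain this result? The peptide would need to generate enough extra cells to double the advance within 12 h. These cells probably take roughly a day or more per cycle in growth medium, and here they start confluent and have no serum. A cell prompted to leave G1 would still need about 12 h for S phase, G2 and mitosis, so its daughters would arrive when the gap was already closed. Even partial inhibition would delay them further.

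I also wonder whether complete closure could hide a hydroxyurea effect, since both peptide groups eventually reach 100%. That would matter if I had only a 24 h photograph. Here both close at about 12 h, so any hidden delay is limited by the imaging interval and should be small beside a twofold difference in speed.

I would read the result as good evidence that the peptide promotes closure mainly through migration and spreading, without needing cell division. The short timescale and serum-free conditions support that conclusion even if the block is incomplete. I would avoid claiming that hydroxyurea fully arrested the cells unless EdU labelling or mitotic counts showed it, but the interpretation doesn't depend on that claim.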